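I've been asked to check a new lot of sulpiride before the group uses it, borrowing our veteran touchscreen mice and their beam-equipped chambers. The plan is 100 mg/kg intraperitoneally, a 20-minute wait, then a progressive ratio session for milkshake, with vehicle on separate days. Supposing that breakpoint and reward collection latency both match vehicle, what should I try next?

Both of my signs of potency come from behaviour that the animals have rehearsed for months. Weak dopamine blockade can leave a cued routine standing while reducing the movement that animals make unprompted, probably because long practice makes the routine resistant. Two negative results from that routine may just be the same blind spot twice.

Touching the screen is trained, and so is fetching the milkshake. Sulpiride also enters the brain poorly, and at this dose and delay it can cut beam-break rates by nearly a third without shifting either task measure. I could end up discarding a perfectly good lot.

So intact performance won't count as evidence of inactive drug. Before injecting anything else, I'll divide the front and rear beam counts separately by session duration, since the mice quit at different times, and compare them with this experiment's own vehicle sessions. If the rates are down, I'll treat the lot as active, although that won't prove that it acted in the brain. If the group also needs a breakpoint effect, I'll pilot a longer wait before a larger dose, starting with 50 mg/kg at 40 minutes and looking for a drop of roughly a fifth.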